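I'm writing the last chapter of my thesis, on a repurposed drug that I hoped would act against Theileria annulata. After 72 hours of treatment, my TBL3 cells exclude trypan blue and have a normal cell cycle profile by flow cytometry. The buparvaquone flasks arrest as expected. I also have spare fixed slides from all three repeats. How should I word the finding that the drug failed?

Get those slides out first. Infected cells can go on cycling for days after a drug has removed roughly as much parasite as buparvaquone would. Healthy cells cannot establish failure, any more than dying cells would prove parasite killing.

Label the slides with DAPI and an H3K18me1 antibody, and count parasite nuclei in 50 or more cells per condition from each repeat. Divide the treated mean by the vehicle mean and subtract from one, then compare with buparvaquone and the vehicle scatter. Until then, write that host viability and cycling were unchanged and parasite load was not measured.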